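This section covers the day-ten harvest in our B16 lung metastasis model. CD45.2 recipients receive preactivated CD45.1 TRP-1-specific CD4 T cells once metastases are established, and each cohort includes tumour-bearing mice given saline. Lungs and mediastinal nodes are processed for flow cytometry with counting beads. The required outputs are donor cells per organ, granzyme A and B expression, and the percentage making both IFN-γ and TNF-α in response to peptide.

1. Save a purity and CD4 stain of the inoculum. Any later claim of conversion requires stringently sorted input, because existing CD4-negative cells might expand.
2. Process organs without CD4 enrichment. Many lung donors may lack CD4 by this stage, and discarded cells cannot be recovered in analysis.
3. **Identify donors as live CD45.1+ singlets, regardless of CD4.** Set the cutoff on saline controls. This step matters most, because CD4-negative donors carry more granzyme, kill better and co-produce cytokines less often. Excluding them lowers counts and apparent cytotoxicity while exaggerating polyfunctionality.
4. Subdivide donors by CD4, reading proportions from wells without peptide. Restimulation alone can reduce CD4.
5. Check the negative subset for TCRβ, a peptide response, and absence of CD8, B-cell, NK, myeloid and erythroid markers. This guards against counting contaminants.
6. Enter every output for total donors and both subsets, organ by organ. Expect a larger negative fraction in lung than in node, but always measure it, since the supporting evidence is limited.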